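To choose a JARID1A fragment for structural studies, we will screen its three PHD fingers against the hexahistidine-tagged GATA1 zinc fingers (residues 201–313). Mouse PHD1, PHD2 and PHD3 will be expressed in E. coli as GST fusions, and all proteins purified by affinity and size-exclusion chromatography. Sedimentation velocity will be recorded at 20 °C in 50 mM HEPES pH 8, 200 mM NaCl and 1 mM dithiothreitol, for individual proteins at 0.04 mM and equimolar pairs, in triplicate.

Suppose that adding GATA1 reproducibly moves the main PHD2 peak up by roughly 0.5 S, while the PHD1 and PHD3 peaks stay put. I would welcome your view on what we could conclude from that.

A useful first check is whether 0.5 S is a sensible size for binding. GST dimerises, so each fusion should sediment as a species of roughly 65–70 kDa, at around 4 S. Adding one GATA1 fragment of about 14 kDa would raise that by roughly 0.5 S if the shape stayed similar, and two would raise it by up to about 1 S. Your shift therefore fits a complex, possibly with partial occupancy, and is well above normal measurement error. Free GATA1 sediments much more slowly, so simply overlapping the two signals would not move the main peak upward.

The obvious alternative is that GATA1 binds GST. To explain your result, though, it would have to bind the tag on PHD2 while ignoring the same tag, at the same concentration, on PHD1 and PHD3. Those two fusions are effective tag controls and make this unlikely. The tag's own effect on sedimentation is already present in the PHD2-only run. Likewise, the added protein, at about 0.6 mg/mL, changes viscosity and crowding very little, and would tend to slow all three fusions. GST dimerisation could strengthen a weak interaction by presenting two fingers together, but that affects apparent affinity more than which finger is recognised.

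The other limit is sensitivity. At 40 μM, a dissociation constant of several hundred micromolar or weaker could give little visible shift, so the stationary peaks do not exclude all contact with PHD1 or PHD3. That would not displace PHD2 as your best candidate.

You could reasonably conclude that PHD2 binds the GATA1 zinc-finger region directly under these conditions, and that it is the only one of the three to do so detectably. Take PHD2 forward. The shift alone gives neither affinity nor stoichiometry, so measure those by titration with the tag-free PHD2 you prepare for structural work.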